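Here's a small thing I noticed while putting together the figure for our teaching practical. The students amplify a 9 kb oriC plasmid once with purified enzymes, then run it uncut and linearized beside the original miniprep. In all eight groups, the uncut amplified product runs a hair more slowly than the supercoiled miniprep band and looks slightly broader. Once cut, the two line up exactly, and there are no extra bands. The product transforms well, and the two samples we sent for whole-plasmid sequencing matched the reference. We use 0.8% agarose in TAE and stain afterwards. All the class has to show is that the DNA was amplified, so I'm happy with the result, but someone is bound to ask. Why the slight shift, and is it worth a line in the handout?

The shift is almost certainly a small difference in supercoiling, and nothing is wrong. Gyrase and the other topoisomerases in the reaction leave the circles slightly less supercoiled, on average, than plasmid from cells, and with a wider spread of topoisomers. Less compact circles run more slowly, and the spread broadens the band. Because you stain afterwards, there is no dye in the gel to alter those differences.

Cutting releases the supercoiling, so the matching linear bands are just what you'd expect. Nicked circles would run as a separate, much slower band, and your sequencing and transformation results give no reason for further checks.

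It is worth a line, since every group will see it. You could write: "The uncut amplified plasmid may run slightly more slowly and as a broader band than the miniprep because it is supercoiled to a different degree. Once linearized, the two run together, showing that they are the same length."

For the figure, put the two linearized samples in adjacent lanes and size only those against the ladder, since a linear ladder doesn't give the size of uncut circles.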